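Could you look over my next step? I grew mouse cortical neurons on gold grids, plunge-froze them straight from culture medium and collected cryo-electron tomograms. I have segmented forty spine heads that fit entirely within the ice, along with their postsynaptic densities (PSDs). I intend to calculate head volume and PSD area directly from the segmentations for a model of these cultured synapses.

Go ahead as planned. Heads can need enlarging independently of their PSDs when cortical slices undergo aldehyde immersion and conventional dehydration. Even there, the evidence is mixed, so the provisional factors of 1.81 for head volume and 1 for PSDs should be checked against frozen samples.

Your neurons were frozen alive and imaged hydrated, so that source of shrinkage is absent. Verify the voxel size, multiply each head's voxel count by the voxel volume, and measure PSD area along the membrane. Report the usual missing-wedge uncertainty and use the values unscaled.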